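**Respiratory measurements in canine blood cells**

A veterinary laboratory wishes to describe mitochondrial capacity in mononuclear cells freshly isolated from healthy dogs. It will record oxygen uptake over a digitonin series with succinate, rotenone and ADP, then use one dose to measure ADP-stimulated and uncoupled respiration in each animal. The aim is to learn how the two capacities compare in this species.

A quick analysis could present low uncoupled capacity as a canine trait when the detergent produced it. In fresh human PBMCs, the titration is biphasic, and limited evidence indicates that its peak dose is excessive. Excess puts uncoupled capacity (E) below ADP-stimulated capacity (P), too little does the opposite, and a large excess reduces both. This pattern is known for unfrozen human cells in MiR05 with 1 µg/mL oligomycin, so it must be checked in dogs.

Use the series to choose a candidate and a lower dose, and test both on one animal's cells. Allow about 15 minutes with digitonin, pyruvate and malate. Measure P after supplying ADP, glutamate and succinate, and E after oligomycin and FCCP titration.

Favor less detergent if E or both rates improve with it, and try more if P is much the smaller. When E is much the smaller throughout, try reducing oligomycin to 50 nM or below and check for excess FCCP. Repeat in other dogs, remembering that a persistent difference could be genuine. Work at the dose that narrows the gap most while preserving high values of both.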